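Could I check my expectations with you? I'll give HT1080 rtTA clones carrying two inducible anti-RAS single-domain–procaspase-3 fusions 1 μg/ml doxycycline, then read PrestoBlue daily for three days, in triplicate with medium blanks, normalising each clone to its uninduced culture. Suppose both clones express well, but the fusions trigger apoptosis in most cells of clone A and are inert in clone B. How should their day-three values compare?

I'm comparing each induced culture with one that lacks both the fusions and doxycycline. Normalising within a clone cancels its baseline growth and reducing capacity, but leaves any effect of the drug itself. Doxycycline can inhibit mitochondrial translation, and PrestoBlue reads metabolic reduction, so clone B could dip without any apoptosis. At 1 μg/ml for three days, though, I'd expect roughly zero to 20%. It would need to remove most of the signal to blur this comparison, and both clones receive the same dose.

I also wonder whether the uninduced wells will become confluent or exhaust the dye, since HT1080 cells grow quickly. That would understate the denominator and flatter clone A, whose survivors keep dividing. With sensible seeding and a short dye incubation, this should only narrow a large gap, and the daily readings would reveal a plateau. Cells early in apoptosis still reduce the dye, but should contribute little by day three.

So I expect clone A to read far below clone B. As rough estimates, A should be around 10 to 40% of its uninduced control, depending on how many cells escape, while B should be around 80 to 100%.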